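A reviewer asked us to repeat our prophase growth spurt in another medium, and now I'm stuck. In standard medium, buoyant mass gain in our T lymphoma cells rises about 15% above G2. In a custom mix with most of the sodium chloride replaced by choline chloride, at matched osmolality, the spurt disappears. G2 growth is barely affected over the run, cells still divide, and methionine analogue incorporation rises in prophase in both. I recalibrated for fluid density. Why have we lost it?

My best bet is that the spurt comes from mitotic swelling, which your low-sodium medium suppresses. Cells begin swelling in prophase, helped by sodium-proton exchange, and also import amino acids using sodium. Buoyant mass counts those solutes, whereas making protein from amino acids already inside barely changes it. Translation can therefore rise without a spurt, and yours amounts to well under 1% of cell mass. Which solutes supply it is uncertain.

The quickest test is to add 10 µM EIPA to standard medium one to four hours before mitosis and leave it in. Check by volume or density that swelling is suppressed, and that G2 growth is preserved. Time mitotic entry with a marker independent of swelling. Losing both swelling and spurt, with incorporation intact, implicates the exchanger and makes the inhibited rate your better estimate of biosynthesis. If incorporation also falls, the test can't separate the two. Confirm with cariporide, since EIPA has other targets. If the spurt survives without swelling, biosynthesis becomes more plausible, so try 5 to 10 mM MeAIB to block system A amino acid transport.

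Less likely, choline itself interferes, in which case replacing sodium with NMDG instead should preserve the spurt. Fluid density could also contribute, because recalibration doesn't remove its effect on the buoyancy of incoming water. Matching the two densities with a little iodixanol checks that.

For the reviewer, repeat in a second medium with normal sodium, such as IMDM if you use RPMI, and report the choline result with a sodium add-back. Paired weighing in normal and heavy water media, pooling many cells, can exclude a water effect, but dry mass still includes solutes. Describe the spurt as buoyant mass gain, swelling-associated if the EIPA test confirms it, and report incorporation separately.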